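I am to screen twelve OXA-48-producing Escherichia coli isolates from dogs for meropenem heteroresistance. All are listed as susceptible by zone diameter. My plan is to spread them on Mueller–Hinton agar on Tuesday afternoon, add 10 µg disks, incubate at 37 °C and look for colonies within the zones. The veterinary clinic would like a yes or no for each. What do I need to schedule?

My first instinct is to read everything on Wednesday and call the empty zones negative. But in Klebsiella pneumoniae with OXA-48-like enzymes, a zone can be empty at 20 hours and contain colonies by 40. The evidence in E. coli is thinner, so I will treat this as a risk and let my own plates show whether it happens.

I will include a susceptible control strain. On Wednesday I will take diameters at the standard time, send out the categories and photograph the zones at 20 hours. Empty zones go into my notebook as undetermined, and those plates go back in with the control until hour 40.

On Thursday, growth inside the control's zone means starting again. Otherwise, colonies make an isolate presumptively positive. They could be a resistant minority, or ordinary cells recovering after the enzyme has used up nearby drug, and a clean control cannot tell me which. Claiming more would take a species check and a prompt comparison of minimum inhibitory concentrations with the parent.

Zones still empty will be screen-negative, which does not rule heteroresistance out. I will promise the clinic its screening results for Thursday.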